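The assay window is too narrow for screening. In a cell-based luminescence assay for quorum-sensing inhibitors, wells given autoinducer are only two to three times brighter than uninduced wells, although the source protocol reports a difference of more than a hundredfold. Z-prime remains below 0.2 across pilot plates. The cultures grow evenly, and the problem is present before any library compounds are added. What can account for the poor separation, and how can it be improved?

Most likely the uninduced wells are already partly on. Compare raw counts from medium alone, uninduced cells and cells with saturating autoinducer, reading every 30 minutes for about eight hours at three inoculum dilutions. Bright negatives point to the first three causes below, while dim positives point to the fourth.

1. The cells are too dense or read too late. Some reporters, including Vibrio harveyi BB170, make their own autoinducer and catch up with the induced wells. A heavy inoculum also carries over signal and luciferase. For BB170, dilute 1:5,000 in fresh AB medium and read near the minimum of the uninduced curve, usually at three to five hours. For E. coli reporters, start with dilutions from 1:100 to 1:1,000.

2. The reader is compressing the range. Light leaks between wells, and excessive gain clips the brightest readings. Use opaque plates, black if the signal is strong, and check that blanks beside bright wells match distant blanks. Lower the gain if the ratio improves when you do so.

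3. The medium or culture contains unwanted signal. Restreak from the frozen stock, confirm the strain, maintain any plasmid selection and wash the inoculum into fresh medium. Dispense negative controls first to prevent carryover.

4. Induction is weak. Run a full dose response with fresh autoinducer. AHLs hydrolyse at alkaline pH, so buffer near pH 7, while AI-2 detection in V. harveyi needs borate and is suppressed by glucose and acidity. Use about 30 °C for Vibrio and shake before reading, because luciferase needs oxygen. If you use log-phase V. harveyi luxM luxS cells, HAI-1 alone may give little light because the other, empty receptors keep it repressed. This varies between labs, so check whether AI-2 or both signals widen your window.

If self-induction persists, switch to a reporter lacking the relevant synthase, such as V. harveyi MM32 for AI-2.

Once the window opens, set the autoinducer near its EC80 so that competitive inhibitors remain detectable. Run control plates at the final DMSO concentration and aim for Z-prime above 0.5 on three separate days. Even a hundredfold window needs the induced wells' coefficient of variation below about 15%.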